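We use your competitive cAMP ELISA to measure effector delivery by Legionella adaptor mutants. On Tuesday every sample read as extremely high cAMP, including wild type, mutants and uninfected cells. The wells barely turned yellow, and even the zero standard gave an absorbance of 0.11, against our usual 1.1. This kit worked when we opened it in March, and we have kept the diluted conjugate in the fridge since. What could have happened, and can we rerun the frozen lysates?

The diluted conjugate has most likely lost activity in storage. In a competitive ELISA, weak color is calculated as high cAMP, and your failed zero standard points to the reagents, so Tuesday's values are invalid.

Before thawing samples:

- Mix a little old and freshly diluted conjugate separately with substrate. Color from only the fresh one confirms the cause. If neither develops, try new substrate, then new conjugate.
- Run blanks, zeros and a few standards with fresh conjugate. If the enzyme is active but the zero stays low, check for omitted antibody or unneutralized acid, then replace the kit.

Once the zero is near 1.1, you can rerun the lysates, since cAMP keeps well frozen. Match the standards to your lysis buffer, and dilute only enough conjugate for that day.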